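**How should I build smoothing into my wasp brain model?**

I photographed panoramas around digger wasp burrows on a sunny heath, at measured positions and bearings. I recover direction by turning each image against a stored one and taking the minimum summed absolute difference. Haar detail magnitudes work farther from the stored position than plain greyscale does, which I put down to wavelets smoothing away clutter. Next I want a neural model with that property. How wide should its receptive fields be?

First set the sky to zero in your greyscale images, both stored and current, and see whether wavelets still win. Your model is meant to explain an advantage that may disappear.

Choose the sky cutoff from your brightness histogram, overlay the mask to check that it misses pale soil, and keep all unmasked values as they are. Make sure sky and heath end up closer in intensity than before, as nothing guarantees that zero is ideal. Judge everything against this version, keeping plain greyscale in the table for reference.

The reason is that Haar details are zero over uniform sky, whereas plain pixels carry huge sky-to-heather differences. Those probably lock the match onto the nearest bushes, the least stable landmarks. At 1°/px, blanking the sky can be enough for pixels to overtake wavelets.

Then test the smoothing idea directly by running every representation at 0.5, 1, 2 and 4°/px. Use first-level vertical detail magnitudes, and give horizontal ones a try at the coarse end. Call an error over 22.5° a failure, find the sideways displacement where 10% of positions fail, and vary the cutoff to check the order. Do it again with 5° and 10° of pitch and roll, and with something obstructing the view. Wavelets may earn their place under strong pitch.

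With a level camera, I would expect them to lead only at the finest resolution. There, distant vegetation gives strong fine-scale coefficients, while blurring hands the weight back to nearby objects. Add up the magnitudes in each column to see which plants contribute.

If that pattern holds, model narrow, detail-sensitive fields, provided your wasp can resolve such detail. If masked pixels do as well, simple sky suppression is sufficient. The support for these expectations is mostly simulated, so let your heath photographs settle it before you fix a width.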